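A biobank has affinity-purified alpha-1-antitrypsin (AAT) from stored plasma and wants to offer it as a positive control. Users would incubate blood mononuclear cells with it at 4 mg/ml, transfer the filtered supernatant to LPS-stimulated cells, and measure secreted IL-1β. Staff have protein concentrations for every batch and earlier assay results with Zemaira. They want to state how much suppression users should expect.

Each AAT molecule has one cysteine, Cys232, either free or capped. Suppression tracks the free form, so the relevant dose is protein molarity times the free fraction, f: here, 77 µM × f.

Purification with reduction gives Zemaira a high f. When f is small, as in Prolastin, predict roughly no suppression despite equal protein. ATP-triggered release ranks them oppositely.

Therefore, assay buffer-exchanged batches fluorimetrically and calculate f = blank-corrected thiol molarity/protein molarity. Evidence is slim and no cutoff exists, so pilot each batch beside active Zemaira before quoting an effect.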